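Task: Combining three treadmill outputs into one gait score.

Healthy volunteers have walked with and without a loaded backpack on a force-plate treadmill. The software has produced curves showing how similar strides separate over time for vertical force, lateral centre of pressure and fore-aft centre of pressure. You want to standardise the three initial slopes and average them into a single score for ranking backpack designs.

Likely fault: The software may apply one step or stride window throughout. The steep phase occupies about 0.5–0.75 stride in vertical force, 1.5–2 strides laterally and still more fore-aft, which you cannot infer from how often the waveforms repeat. Your score would blend slopes from unlike phases, and standardising cannot undo that.

Check: Extend each mean log separation curve, y(t), to its plateau and mark the current window on it. The durations above are rough visual guides and may change with detrending or embedding.

Remedy: Verify that trials contain equal stride counts and each signal has its own delay. Take R = max(y) − y(0), and refit between the earliest times at which y attains y(0) + 0.1R and y(0) + 0.9R. Make sure that each line follows the steep phase, since a dominant slow rise defeats this rule. Only then standardise and average.

Before reporting: See whether the backpack ranking survives small changes to the cutoffs and curve length, and adjustment for speed. Improved reliability has not been demonstrated, so assess it with repeat trials.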